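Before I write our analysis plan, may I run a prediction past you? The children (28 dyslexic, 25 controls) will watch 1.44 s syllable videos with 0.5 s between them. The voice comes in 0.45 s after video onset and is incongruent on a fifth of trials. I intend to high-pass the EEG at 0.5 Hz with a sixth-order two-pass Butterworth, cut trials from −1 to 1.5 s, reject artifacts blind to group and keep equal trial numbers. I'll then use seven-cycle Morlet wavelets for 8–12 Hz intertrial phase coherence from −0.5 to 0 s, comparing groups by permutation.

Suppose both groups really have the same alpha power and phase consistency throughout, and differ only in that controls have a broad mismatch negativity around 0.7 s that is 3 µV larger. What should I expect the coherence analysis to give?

Both the two-pass filter and the wavelets look forwards as well as backwards in time, so I'd first work out whether either can carry the later negativity into your prestimulus window.

A steep 0.5 Hz high-pass will spread a broad deflection into slow side lobes, and these can reach back before video onset. You might therefore see a small group difference in the baseline voltage. But those lobes consist of frequencies near the cutoff. At 8–12 Hz the filter has essentially unit gain and no phase shift, and a seven-cycle alpha wavelet is practically blind to such slow activity.

The wavelet itself is longest at 8 Hz, where its temporal standard deviation is 7/(2π × 8), or about 0.14 s. Three of those give a reach of roughly 0.42 s, so your window draws on data from about −0.92 to +0.42 s. That fits inside the epoch and ends before the voice begins, so before any mismatch response can exist. What about the previous trial? Onsets are 1.94 s apart, putting its negativity near −1.24 s, with at most a slow tail in reach. Equal trial numbers also give both groups the same upward bias in coherence.

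So I'd expect no group difference. Coherence will be above zero, because of finite trial numbers and any shared locking to the regular videos, but the permutation test should come out significant only at its nominal false-positive rate.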